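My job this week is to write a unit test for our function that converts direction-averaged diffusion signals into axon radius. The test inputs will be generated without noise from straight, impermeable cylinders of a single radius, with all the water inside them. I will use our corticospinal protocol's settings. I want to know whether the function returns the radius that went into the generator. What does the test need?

My first thought is whether one estimator is enough. With scans of healthy corticospinal tracts it wouldn't be, because spherical-mean and spherical-variance radii disagree there despite good repeatability. The likely reason is signal that the cylinder model omits. For those data I would calculate both and call them effective MR radii if they stayed apart.

My inputs, however, contain cylinders and nothing else. There is no omitted compartment or noise floor, and I know the answer in advance. I can test the spherical-mean function directly against it.

First, I'll generate shells at b₁ = 6 and b₂ = 30 ms/µm², using 120 and 240 evenly spread directions. I'll set Δ = 30 ms, δ = 15 ms and D₀ = 2.5 µm²/ms, and give the generator and the function identical constants.

Second, I'll average each shell over directions to get S₁ and S₂. At high b, this average falls as exp(−bD⊥)/√b, so the function should find the perpendicular diffusivity from D⊥ = ln[(S₁√b₁)/(S₂√b₂)]/(b₂ − b₁).

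Third, it should return the fourth root of (48/7)δ(Δ − δ/3)D₀D⊥. That expression assumes pulses that are long compared with the time water takes to cross the cylinder, so I'll choose radii of 1, 1.5 and 2 µm, one per test case.

Fourth, I'll set a tolerance that allows for this approximation and for finite direction sampling. I'll also rotate the cylinders, since their orientation should not change the answer beyond that tolerance. A failure will send me to the units, the averaging and the constants.

If every case returns its input radius within tolerance, I'll merge the test with the one estimator.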